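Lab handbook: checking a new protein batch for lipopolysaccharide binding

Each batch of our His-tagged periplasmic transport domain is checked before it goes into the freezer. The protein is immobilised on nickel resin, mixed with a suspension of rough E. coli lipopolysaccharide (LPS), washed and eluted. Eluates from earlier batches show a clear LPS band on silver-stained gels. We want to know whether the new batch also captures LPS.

1. Keep the rough LPS. Its poor dispersal matters in solution NMR mapping, where too little accessible ligand can hide binding and smooth LPS is the better starting material. This assay is a pull-down that already detects capture from a suspension, so there is no reason to switch.
2. Run the new batch beside an earlier one, using equal amounts and identical washes, so that the bands are comparable.
3. Include protein-free resin, because LPS can be retained nonspecifically.
4. Accept the batch if its band resembles the reference and clearly exceeds the blank, since that indicates protein-dependent capture.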